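What else did your mutation switch off? Virologists have to ask this about Rev, which carries an equine virus's RNA out of the nucleus. A substitution chosen to keep Rev molecules apart also leaves them in the wrong part of the cell, so even RNAs that tolerate poor Rev assembly appear to need it.

Bacteriologists face it with a kinase governing sugar polymer production. Removing the hydroxyls from its tail tyrosines blocks phosphorylation there, but probably also separates its subunits, and can reverse the apparent effect. In each case, a supposedly selective tool carries an extra defect.

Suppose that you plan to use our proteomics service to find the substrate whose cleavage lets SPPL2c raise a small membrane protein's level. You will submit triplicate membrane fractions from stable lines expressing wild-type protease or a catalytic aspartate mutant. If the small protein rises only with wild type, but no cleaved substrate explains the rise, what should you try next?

The search rests on one substitution having one consequence, although a residue used for two tasks takes both with it. Your mutant's advertised defect is cleavage. Its counterpart to misplaced Rev or separated kinase subunits could be a weakened hold on the small protein. Deeper proteomics might then chase a cleavage event that doesn't exist.

SPPL2c's catalytic aspartates can also bind and protect an uncleaved partner, and mutating the other aspartate carries the same risk. Unlike Rev's defect, this one isn't revealed by microscopy or repaired with a targeting signal.

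Before booking more instrument time, make a PAL-motif mutant with both aspartates intact. Confirm that it is expressed and localised normally and fails to cut a known substrate. Blot your protein across vector, wild-type and mutant lines, and compare binding by co-immunoprecipitation, adjusted for target recovered. Resume the substrate search if the inactive mutants all bind but lose the effect. If the PAL mutant retains it, cleavage is unnecessary, and we recommend studying the complex instead.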